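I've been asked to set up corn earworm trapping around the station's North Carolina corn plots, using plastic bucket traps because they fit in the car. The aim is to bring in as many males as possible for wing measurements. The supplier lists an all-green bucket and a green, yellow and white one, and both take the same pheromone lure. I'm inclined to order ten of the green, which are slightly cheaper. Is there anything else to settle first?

I'm treating color as irrelevant because the moths fly at night, and that's a mistake. Males steer by vision as well as pheromone, so identical lures don't guarantee equal catches. The green, yellow and white bucket takes about three times as many as the all-green one, which easily outweighs a small saving. Green buckets aren't useless, and in some places they outcatch cones and clear buckets, but those aren't my options. I need numbers, so I'll order ten of the three-color model and use it at every plot.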